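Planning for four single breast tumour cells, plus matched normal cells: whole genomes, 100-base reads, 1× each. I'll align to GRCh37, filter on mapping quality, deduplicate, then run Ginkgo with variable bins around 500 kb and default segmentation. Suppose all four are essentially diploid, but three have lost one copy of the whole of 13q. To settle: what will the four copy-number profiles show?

Let's start with what Ginkgo measures: each bin's share of a cell's reads, corrected for GC and scaled to integer copy number. Could 1× leave those counts too noisy? We have roughly 30 million reads over 5,000 to 6,000 bins. Even if filtering and deduplication remove four fifths, we keep about 1,000 per bin, giving 3% sampling noise against a 50% drop. And 13q spans nearly 200 bins, so depth is ample.

What else could mimic or hide that drop? Whole-genome amplification adds unevenness, especially with MDA, and may create short false segments, but it is unlikely to halve precisely the same arm in three cells while sparing the normals. We might also wonder about scaling, since two copies versus one looks like four versus two. However, doubling the scale enlarges the scatter around integers, so the fit should favour diploidy. Without a deletion, 13q would simply sit level with the other autosomes.

So we should see three profiles at copy number two with a clear drop to one across 13q. The fourth tumour cell and the normals should be essentially flat at two across the autosomes. The repetitive 13p arm will be uninformative in all of them.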